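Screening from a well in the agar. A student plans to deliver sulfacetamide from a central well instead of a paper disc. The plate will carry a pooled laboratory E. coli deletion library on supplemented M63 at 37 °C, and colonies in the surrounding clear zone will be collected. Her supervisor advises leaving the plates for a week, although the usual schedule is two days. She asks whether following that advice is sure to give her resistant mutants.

Yes, a week's incubation does recover sulfacetamide-resistant mutants, including deletions, under these growth conditions. It cannot guarantee that a particular library contains any. The well supplies drug by diffusion just as a disc does, and resistant colonies are slow to appear in the resulting zone. A student who stops at 48 hours can miss them and mistake an unfinished screen for a negative one.

Seven days is a figure drawn from practical use. No side-by-side comparison with earlier scoring underlies it, so neither the number of additional mutants nor the minimum wait can be stated.

She should prepare library and parent-only plates with matching lawns, well positions and drug volumes. Both sets should spend seven days at 37 °C, protected from drying, so that the parent reveals the background growth that accumulates in that time. She should then pick candidates and allow another week for retesting them in the same assay. Only a zone that remains empty on day seven should be recorded as "no resistance detected."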